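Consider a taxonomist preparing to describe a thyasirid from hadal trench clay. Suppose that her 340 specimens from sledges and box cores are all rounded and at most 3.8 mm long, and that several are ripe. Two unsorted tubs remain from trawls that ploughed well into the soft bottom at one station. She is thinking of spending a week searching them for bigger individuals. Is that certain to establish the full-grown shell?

It is not. Deep-digging trawls can recover large shells, as is known for "Axinulus" roseus, but their advantage rests on little evidence. Large animals may live too deep for other gear, or they may be scarce or clustered, in which case two hauls could also miss them.

Omitting the search is nevertheless risky. Sledges and cores can miss the large members of a species they catch abundantly, and small shells can lack the angular outline and pronounced sulcus of large ones. The result may be a wrong size, a wrong genus or a redundant name. Ripeness offers no protection, since growth need not end at maturity.

She should therefore sort the tubs and compare the largest shells from each gear, including apparent relatives. Prodissoconch characters or DNA may confirm that bigger shells are hers. If so, she should measure a series to 0.1 mm and write a diagnosis covering small and large shells separately. If none appear, one station is too few to justify "minute". She should then publish without further ship time, state her gear and sieved depth, and give 3.8 mm as the maximum examined, with full-grown size and form unconfirmed.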